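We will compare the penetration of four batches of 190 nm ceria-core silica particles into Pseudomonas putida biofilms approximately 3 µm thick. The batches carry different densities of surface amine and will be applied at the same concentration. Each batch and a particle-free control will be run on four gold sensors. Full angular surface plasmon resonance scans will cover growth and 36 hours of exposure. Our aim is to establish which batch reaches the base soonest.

These scans arise from a field that probes only the lowest 300–400 nm of the biofilm. Particles entering that zone raise the resonance angle, while loosening lowers it, so the angle can decline for about eight hours regardless of penetration. Scattering and absorption by the particles meanwhile make the dip shallower.

Our primary outcome will therefore be minimum reflectivity, R. We will obtain R and the angle θ from local fits, preserving each scan's intensity scale, and inject at time t₀ once both plateau. We will compute ΔR = R(t) − R(t₀), treat θ likewise, and subtract the control changes. Batches will be ordered by the speed and size of any sustained increase in ΔR exceeding control and replicate variability.

An early negative Δθ will not count against a batch, while a late positive value will count as supporting evidence. We will not rely on the waveguide feature, which can disappear. Because this readout has a small evidence base and restructuring can also increase R, confocal imaging will verify particle depth.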